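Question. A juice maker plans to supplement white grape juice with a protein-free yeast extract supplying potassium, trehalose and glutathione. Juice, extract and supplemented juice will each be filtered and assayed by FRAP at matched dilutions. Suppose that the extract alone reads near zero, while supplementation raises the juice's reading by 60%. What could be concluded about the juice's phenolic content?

Model answer. The control tests the additive only in isolation. A substance can be nearly invisible to an assay and still change how strongly something else responds, so a quiet control cannot exclude interference.

Here the additive brings a thiol into a phenolic sample. With pure compounds, a twofold thiol excess can about double the FRAP response, and cysteine with caffeic acid can approach five times the sum, probably through reactions with oxidised phenol. Juice needs its own check, but the entire rise could be bias, with no gain in phenolics.

To decide, treat aliquots of both juices with graded doses of mercury(II) acetate before the reagent, handling it as highly toxic and collecting the waste. Compare readings on the clear plateau, expected near 2.5 moles per mole of thiol. Verify that mercury leaves the blank alone and brings a standard mixture within about 10% of its phenol's reading. If glutathione caused the rise, masking should remove it.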